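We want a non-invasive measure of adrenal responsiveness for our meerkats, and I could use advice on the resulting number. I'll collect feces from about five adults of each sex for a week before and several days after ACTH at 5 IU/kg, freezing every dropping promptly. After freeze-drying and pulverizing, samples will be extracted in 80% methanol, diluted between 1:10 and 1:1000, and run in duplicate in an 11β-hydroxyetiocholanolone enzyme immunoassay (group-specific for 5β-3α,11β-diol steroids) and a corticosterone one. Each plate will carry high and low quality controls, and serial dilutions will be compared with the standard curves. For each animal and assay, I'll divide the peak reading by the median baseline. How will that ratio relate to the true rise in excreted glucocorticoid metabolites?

Let's follow the cortisol. ACTH releases it within minutes, the liver and gut bacteria transform it, and its metabolites emerge hours to a day or so later. Bacteria could keep altering them after defecation, but prompt freezing limits that, and collecting every dropping should capture the excreted peak.

Next our metabolites meet the antibody alongside androgen products. Could those pad the baseline? If they supplied half of it and stayed constant, a fivefold rise would read as threefold. However, ordinary gonadal androgen metabolites lack the 11β-hydroxyl group that the group-specific antibody recognises, and they also lack corticosterone's side chain, so that much interference is unlikely. Adrenal 11-oxygenated androgens may contribute, but they also respond to ACTH and should distort the ratio little.

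Finally, each antibody sees only some metabolites. Constant recovery and proportional cross-reactivity cancel within an animal, given parallel dilutions. The corticosterone antibody is a poorer match for reduced cortisol products, so background may count for more there.

We should therefore expect the ratio to track the true excreted fold rise reasonably well, especially in the 11β-hydroxyetiocholanolone assay, with any steady background making it conservative. Report the assays separately and favour the one with the clearer, more consistent peak.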